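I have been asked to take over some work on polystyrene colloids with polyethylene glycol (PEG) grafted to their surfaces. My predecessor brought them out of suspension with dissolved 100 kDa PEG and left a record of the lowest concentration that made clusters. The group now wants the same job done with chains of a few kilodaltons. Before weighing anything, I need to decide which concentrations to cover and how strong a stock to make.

My instinct is to raise the dose severalfold, as simple theory suggests, but that would probably leave my whole series dispersed. On grafted beads, 2–8 kDa chains can need 40–50 times as much by mass, possibly because they enter the coating. If the record says 2 mg/mL, I should expect 80–100. I will make 300 mg/mL stock for 1:1 mixing, cover 40–150 mg/mL alongside a blank, and watch for rapid settling. That factor has little evidence behind it, so my own series must locate the threshold.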